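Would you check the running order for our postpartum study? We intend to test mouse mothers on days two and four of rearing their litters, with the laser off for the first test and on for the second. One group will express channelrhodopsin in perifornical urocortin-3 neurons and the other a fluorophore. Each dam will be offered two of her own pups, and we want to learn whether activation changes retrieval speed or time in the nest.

That order is reasonable. The case for avoiding a laser-off start comes from naive virgins, which stay parental during later activation if their first pup encounter was unstimulated. Your dams will have been caring for pups since birth, so the baseline cannot be their first encounter, and omitting it would preserve nothing.

Habituate them to the tether, and separate the litter for the same brief period before each test, keeping it warm. Place the two pups opposite the nest. On day four, give both groups identical blue light at snout contact: 20 ms pulses, 20 Hz, 2 seconds, 5 mW at the fibre tip. Finish five minutes after first contact, or immediately if a pup is bitten.

Record retrievals, nest time and latency, censoring non-retrievers, and compare the change across sessions between groups. Informal bench experience suggests that this stimulation leaves mothers' parenting intact, so unchanged behaviour would not by itself imply a failed implant. Check expression and placement as usual, and keep your day-two baseline.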